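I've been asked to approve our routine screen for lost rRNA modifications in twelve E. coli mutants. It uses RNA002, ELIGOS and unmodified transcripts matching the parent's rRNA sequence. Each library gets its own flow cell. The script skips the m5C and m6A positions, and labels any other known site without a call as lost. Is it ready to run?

A mismatched control would be the obvious fear, but these transcripts match the parent. What bothers me is that the script decides what is measurable by category. Detection can differ between members of one category, so such a rule may both discard good evidence and admit meaningless blanks.

I can see it doing both. Skipping m6A sensibly removes A1618, which wild type normally lacks a call for, but also removes A2030, which is normally called. A mutant with reduced RlmJ methylation would pass as normal. Meanwhile m4Cm1402 stays in, though it's normally missed, so all twelve strains could be labelled as having lost it.

It isn't ready. These differences have no known cause and aren't consistent across labs, so I'll add the parent, processed identically, and build the filter from its calls, site by site. I expect to exclude C967, C1402, C1407, C1962 and A1618, and to keep A2030, but the parent decides. Excluded and poorly covered sites will print as "undetermined". Other missing calls will print as "candidate loss or reduction", pending a direct comparison of error rates and a site-specific assay.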